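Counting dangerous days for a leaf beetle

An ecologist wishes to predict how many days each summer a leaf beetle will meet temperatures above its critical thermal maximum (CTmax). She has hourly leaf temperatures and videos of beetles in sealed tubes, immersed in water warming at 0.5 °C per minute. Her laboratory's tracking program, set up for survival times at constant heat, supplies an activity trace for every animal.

Most people would take the temperature at the last nonzero activity and count the days that exceed it. This is liable to undercount dangerous days. A noise threshold from constant heat may let through bubbles or flicker during warming, and one false signal after coma raises the apparent CTmax. Thus a program that misses twitches and finishes early in static assays can finish late on a ramp.

Multiply ramp rate by timing error to see the consequence. Here, a delay of four minutes adds 2 °C, and every day that peaks within those two degrees disappears from the count.

Before counting, record dead beetles over the complete ramp. Sum all traces in 15-second bins, subtract the largest dead-beetle value, and set negative results to zero. Inspect the footage behind any endpoint long after activity has collapsed. Most importantly, score a subset by eye and calculate automated minus manual CTmax, because support for the upward bias is limited and its cause unconfirmed. Count days using the validated limit, or label the count as a probable underestimate.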